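When a measurement depends partly on an incidental property, samples can win or lose a comparison for the wrong reason.

Gene-silencing RNAs, for example, are judged by how much they dim a fluorescent reporter. Those aimed far from the fluorescent gene can look unfairly weak, perhaps because of RNA folding or continued translation. Shorter reporters make the contest fairer.

Legume protein gels are judged by their resistance to crushing. Calcium thickens the starting mixture so that it holds air, and heat enlarges the bubbles. The resulting softness probably reflects holes, but gets blamed on the protein network. In each case, the ranking blends two influences.

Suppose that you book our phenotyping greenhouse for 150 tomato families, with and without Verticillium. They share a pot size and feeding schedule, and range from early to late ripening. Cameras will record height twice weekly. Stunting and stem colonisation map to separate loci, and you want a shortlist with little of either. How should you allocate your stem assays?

Your entries differ in a characteristic that may reach both readouts. Whenever that happens, filtering on the cheap readout can silently bias the expensive one.

Development time corresponds to target distance or trapped air, and relative height to glow or hardness. In Arabidopsis, slow families can be both more stunted and less colonised, so the healthiest-looking tend to contain more fungus (r about 0.3). Timing is the probable link. Should tomato follow suit, assaying only tall families would lose some of the most resistant.

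Do not infer independence from separate loci. Because timing belongs to the genotype, you cannot trim it away like excess reporter sequence, and must measure it. Log days to maturity in mock-inoculated plants. Spread your first assays across the whole range of height and maturity, sampling at first ripe fruit. Multiply maturity's correlation with relative height by its correlation with colonisation. A positive product suggests that a height filter would work against you. Build the shortlist from both traits, each measured directly.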